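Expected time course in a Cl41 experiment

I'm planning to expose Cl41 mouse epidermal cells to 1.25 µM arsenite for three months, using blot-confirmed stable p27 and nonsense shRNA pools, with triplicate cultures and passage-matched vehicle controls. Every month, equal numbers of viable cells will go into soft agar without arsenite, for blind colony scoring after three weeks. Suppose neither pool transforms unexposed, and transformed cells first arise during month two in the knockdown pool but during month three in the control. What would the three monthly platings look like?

Each plating samples the heritable capacity for anchorage-independent growth present on the day the cells are harvested. Because the agar contains no arsenite, the colonies scored three weeks later mainly reflect changes acquired before plating.

One concern is that losing p27 could improve proliferation or survival under arsenite and inflate the counts without increasing transformation. However, plating equal numbers of viable cells removes the advantage of a larger surviving population, and arsenite tolerance offers little benefit in arsenite-free agar. To create a false positive, knockdown would have to let untransformed cells divide repeatedly without attachment, and the negative unexposed pool argues against that. Faster growth could modestly affect colony size or the enrichment of transformed cells, but it is unlikely to change the order of appearance.

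Detection also matters, since a few transformants arising just before harvest could be missed in the plated sample. This could make the first positive plating weak, but only very rare or late events would postpone it by a month.

At month one, both exposed pools should therefore resemble their vehicle controls, with few or no colonies. At month two, the exposed knockdown pool should form colonies above background while the exposed nonsense pool remains at background. At month three, both exposed pools should form colonies, probably with more in the knockdown because its transformants have had longer to accumulate. Vehicle cultures should remain at background throughout, and month two should give the clearest evidence of earlier transformation.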